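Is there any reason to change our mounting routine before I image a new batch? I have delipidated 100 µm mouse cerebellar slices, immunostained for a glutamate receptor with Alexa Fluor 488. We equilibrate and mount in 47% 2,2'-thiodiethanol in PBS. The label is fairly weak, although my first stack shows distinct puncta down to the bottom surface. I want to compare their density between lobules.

Blaming the mountant for the weak green signal would send you reformulating for no good reason. That suspicion is justified when a medium contains iohexol (Histodenz) or a related iodinated contrast agent. These dim xanthene dyes like Alexa Fluor 488, increasingly so at higher concentrations. With a faint label in RIMS, you would reduce the iohexol and restore the refractive index with other solutes, as in OPTIClear.

Your medium is thiodiethanol in PBS, which contains no iodinated agent, so that cause is absent. Moving to OPTIClear would actually introduce iohexol. Thin, delipidated slices are a reasonable use for 47% thiodiethanol, and your stack already shows that you can resolve puncta at the full depth required.

Go ahead with your routine. Equilibrate every slice for the same time, mount it in the same solution, and collect stacks with constant laser power and detector settings. Then apply one detection rule to all lobules and divide each count by the tissue volume sampled.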